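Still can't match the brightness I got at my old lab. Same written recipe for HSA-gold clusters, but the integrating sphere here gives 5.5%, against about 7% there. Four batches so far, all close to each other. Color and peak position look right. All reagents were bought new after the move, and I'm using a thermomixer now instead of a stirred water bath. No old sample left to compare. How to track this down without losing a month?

Check the measurement first, because 5.5% versus 7% is within what two integrating spheres can disagree by. Your four matching batches point to a systematic difference, and if it's real, I'd suspect the new HSA, then the thermomixer. You can test all three in about a week.

Spend the first day on the sphere. Match your old excitation wavelength and integration limits, keep absorbance near 0.1, and confirm that the spectral correction covers the whole red tail, out to about 850 nm. Measure a red-emitting standard, such as Ru(bpy)3 chloride in air-saturated water, which should give about 4%. If that also reads a fifth low, you've probably found the gap. Better still, send your old lab a chilled aliquot and measure it in both places on the same day. If they get 7%, your synthesis is fine.

Meanwhile, ask them for the old HSA product and lot numbers, plus any leftover powder. Albumin may be fatty-acid-free, recombinant or stabilized with octanoate, and these can behave differently at the same stated purity. In BSA, higher purity and bound fatty acids both give somewhat brighter clusters, the fatty acids perhaps by stiffening their surroundings. That may not carry over to HSA, but if yours is fatty-acid-free, split a fresh batch and compare six palmitic acid molecules per albumin, added from an ethanol stock, against ethanol alone.

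Then run old and new HSA in both the thermomixer and a stirred bath, in duplicate, with the same gold and NaOH. Those eight reactions will show whether brightness follows the protein or the equipment. If it's the protein, buy the old grade and reserve a lot. If it's the equipment, check the liquid temperature in a dummy tube, match the old volume and headspace, and add the gold and base with a stir bar going before transferring to the block.

If all eight match, make fresh NaOH, confirm a reaction pH near 12, and try 10% and 20% more and less gold, since the salt is hygroscopic and your old stock may have differed in strength. If nothing moves it, take 5.5% as your baseline and report it alongside the standard.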